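Dear colleague,

A treatment that is too strong or too long can harm the system that reports its effect. A protein fragment used to displace the scaffold AKAP9 reduces sensory neurons' survival over days, possibly by building up at the Golgi. Dying cells then get scored as specific failures of axon regrowth.

Similarly, after prolonged, concentrated hydroxyurea, young liver flukes resume growth while their dividing cells stay scarce, perhaps having died. Anyone treating washed worms as recovered may discard real stem-cell genes for failing to rebound.

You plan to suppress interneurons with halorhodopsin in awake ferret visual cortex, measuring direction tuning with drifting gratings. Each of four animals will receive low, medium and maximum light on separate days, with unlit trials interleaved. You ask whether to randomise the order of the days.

Randomising assumes that your strongest treatment leaves nothing behind. In mouse auditory cortex, heavy interneuron silencing can abolish responses and leave irreversible bursting. Your later unlit trials might resemble those washed worms, and you would be scoring injury, as with the fragment, though here probably understating the interneurons' role.

This is unquantified, and other laboratories' results are mixed, so check it in your ferrets. Drop the maximum day. Record spontaneous and grating responses before any optogenetic light, then raise brief pulses from dim until spontaneous firing first clearly increases. Use that level on all three days, finding it for each animal, since brightness is a poor guide to silencing. After calibration and every session, confirm that unlit rates, burstiness and responses still match the original.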